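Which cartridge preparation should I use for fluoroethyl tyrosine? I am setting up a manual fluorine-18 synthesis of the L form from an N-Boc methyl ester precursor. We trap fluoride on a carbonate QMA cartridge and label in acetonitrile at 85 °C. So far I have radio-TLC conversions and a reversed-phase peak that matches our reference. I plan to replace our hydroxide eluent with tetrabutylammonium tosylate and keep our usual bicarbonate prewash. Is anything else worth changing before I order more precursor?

**Best answer:** Change the order to the N-trityl tert-butyl ester. An N-Boc methyl ester is likely to come out nearly racemic, which your reversed-phase column cannot reveal. A Boc tert-butyl ester keeps most of its enantiomeric excess (ee), while the trityl version can stay essentially pure even with hydroxide. Bulk probably shields the alpha proton.

Tosylate will barely help. Although neutral itself, it pushes basic anions off the resin, and your bicarbonate prewash makes that eluate more basic than a water rinse would.

If you still want tosylate, rinse a 46 mg cartridge with just 2 mL of water. Trap the fluoride, wash with 0.5 mL of anhydrous methanol, elute with 4 mg of the salt in 0.5 mL of methanol, and evaporate before labeling.

The precursor ranking rests on limited evidence, so check yours. Using a chiral HPLC method that resolves a racemic standard, calculate ee = 100 × (S − R)/(S + R) from peak areas for both precursor and product. If it drops sharply, revisit the protecting groups first.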